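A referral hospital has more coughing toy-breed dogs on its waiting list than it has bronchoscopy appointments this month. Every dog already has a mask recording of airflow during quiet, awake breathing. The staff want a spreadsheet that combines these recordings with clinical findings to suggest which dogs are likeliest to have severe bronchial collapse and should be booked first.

The booking order depends on scoring the right feature. Severe collapse can produce rapid emptying followed by prolonged weak flow. Since volume equals flow integrated over time, that phase barely registers on a flow-volume loop, and ranking by scooping could put affected dogs last.

Score duration instead: (Te − t25)/Te. Here Te runs from expiratory onset to the next sustained inspiration, and t25 runs from onset until flow, having peaked, drops below 25% of peak. High medians support earlier booking, but low ones clear nobody. Check this provisional score against blinded bronchoscopy.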